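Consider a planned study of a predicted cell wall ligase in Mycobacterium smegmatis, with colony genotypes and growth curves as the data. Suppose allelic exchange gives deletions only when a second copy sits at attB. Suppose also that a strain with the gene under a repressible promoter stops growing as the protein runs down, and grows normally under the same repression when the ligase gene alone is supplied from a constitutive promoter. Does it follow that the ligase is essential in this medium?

Start from what produces a deletion colony. The exchange has to occur and be recovered, and the resulting cell has to multiply. The expected count is therefore roughly the number screened, multiplied by a recovery factor, multiplied by a viability factor.

A count of zero cannot say which factor was too small. Success with a second copy proves that the construct works, but those cells still have the gene, so viability without it remains unmeasured. This is why the pdtaS deletion in M. smegmatis can be recovered only with a second copy and yet live without it. When such counts stand alone, the next move is to swap that copy for an empty vector, alongside a gene-carrying control.

Here the growth curves measure viability separately. Depletion begins with living cells and requires no crossover, so the recovery factor drops out. Growth stops when the ligase runs down. Supplying that gene alone restores growth, which excludes both an effect on neighbouring genes and toxicity of the repressing treatment.

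The missing term is thus already supplied, and no swap is needed. Report the ligase as essential in this medium, citing the depletion and rescue.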